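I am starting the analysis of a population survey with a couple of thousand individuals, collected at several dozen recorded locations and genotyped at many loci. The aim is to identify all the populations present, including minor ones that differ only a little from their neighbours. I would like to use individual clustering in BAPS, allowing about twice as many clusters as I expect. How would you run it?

Be ready to allow hundreds. That setting also determines how fine the initial split is, and a coarse split can lose the same minor populations in every replicate.

Begin by clustering whole locations, and treat their best log marginal likelihood as your target. Next, cluster individuals with the same data and model. Anything below the target means a better partition was missed. Step the maximum up, perhaps through 100, 300, 500 and 800, until the score reaches the target and stops climbing. Where supported, also launch a search from the winning location partition. Keep whichever scores highest.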